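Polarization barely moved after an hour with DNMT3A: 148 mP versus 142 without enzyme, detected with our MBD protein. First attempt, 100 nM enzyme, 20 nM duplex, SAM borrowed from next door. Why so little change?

Most likely, very little DNA became fully methylated. DNMT3A alone is slow and often methylates just one strand of a CpG, while MBD proteins prefer both strands methylated. The next suspects are degraded SAM and a detection step with little window, followed by inactive enzyme. Until you have replicates, treat 6 mP as no change.

Check detection first, since that takes only minutes. Read unmethylated and fully methylated duplex, each with and without MBD, in your final assay buffer. You want at least 50 mP between the two with MBD present. If the unmethylated probe is already bound at 142 mP, raise the salt, lower the MBD or add competitor such as poly(dA-dT) after the reaction. Tandem GST-MBD1 can bind regardless of methylation at 150 mM NaCl and need 300 to 400 mM, probably to suppress electrostatic binding. This varies between constructs and labs, so check yours against both probes at 150, 300 and 400 mM, going up to several micromolar MBD because salt weakens binding. If neither probe shifts, titrate the MBD upward.

Alongside that, treat your duplex with M.SssI, using the borrowed SAM in one tube and fresh SAM in another. If only fresh SAM works, replace the borrowed stock. If both work, your duplex and detection are sound, and the DNMT3A reaction needs attention. SAM degrades with warmth and neutral or alkaline pH, so keep your own in acidic, single-use aliquots at −80 °C.

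For the next attempt, try 0.5 to 1 µM enzyme with 20 nM duplex and 50 µM fresh SAM at 37 °C, sampling at one, two and four hours. A reasonable buffer is 20 mM HEPES at pH 7.5, 25 to 50 mM KCl, 1 mM EDTA, 1 mM DTT and 0.1 mg/mL BSA. Higher salt inhibits the enzyme, so raise it only for detection, to the level that gave the best window. Use enzyme without SAM as your baseline, because DNMT3A binding can itself raise polarization.

If the change stays small, add DNMT3L to stimulate the enzyme, or use a hemimethylated duplex so that one transfer completes the site, checking its MBD background across the same salt range first. Should that also fail, test the enzyme independently with an SAH detection assay or protection from a methylation-sensitive restriction enzyme before making a new prep.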